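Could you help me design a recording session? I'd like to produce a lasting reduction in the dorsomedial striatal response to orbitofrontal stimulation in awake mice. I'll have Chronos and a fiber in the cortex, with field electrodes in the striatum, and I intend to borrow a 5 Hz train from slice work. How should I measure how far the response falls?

Change the train first. One 15-minute session at 5 Hz barely separates awake mice from controls in this pathway, and slice-style theta-burst also does little. Why is an open question. Sustained 60 Hz gives a strong depression, whether through its pattern or its much larger pulse count.

1. Find a power within 8–30 mW that evokes reliable responses to 15 ms pulses at 0.2 Hz.
2. Collect a 30-minute baseline.
3. Give five minutes at 60 Hz, wait 14 minutes, and give five more.
4. Follow test responses for another half hour.
5. Average electrodes per animal, and compare the change with that in mice receiving just test pulses on the same schedule.

Keep that last comparison, since outcomes aren't uniform across laboratories. They also vary with preparation: 1 Hz terminal stimulation, for instance, reduces transmission in some other pathways.

The drop could reflect synapses, cortical excitability or opsin responsiveness, so examine evoked cortical spiking before making any synaptic claim. For your purpose, go with 60 Hz and report a reduced evoked response over the period recorded.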